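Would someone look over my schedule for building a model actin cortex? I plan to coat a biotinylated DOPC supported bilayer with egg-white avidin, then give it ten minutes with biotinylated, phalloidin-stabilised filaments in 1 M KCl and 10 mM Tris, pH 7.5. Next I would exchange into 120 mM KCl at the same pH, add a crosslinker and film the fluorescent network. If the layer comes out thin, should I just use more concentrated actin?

Change the loading salt to 50 mM KCl first. At your pH, avidin-coated bilayers become densely covered with biotinylated actin within minutes at 50 mM, but remain almost empty after ten minutes at 1 M. Concentrated actin leaves that mismatch in place and can drop tangles onto the membrane. Loading at 1 M suits native streptavidin, while neutravidin works at either concentration.

Your exchange also matters, because binding on avidin still responds to salt after loading, and the cutoff between those two concentrations isn't established.

Set up two chambers at 50 mM and two at 120 mM. In one of each pair, block the avidin with free biotin after coating. Load for ten minutes, rinse each in its own buffer and count filaments. A covered blocked chamber means nonspecific binding, for which neutravidin is the first thing to try.

If 120 mM gives good coverage and an empty control, load directly in it. If only 50 mM does, load there, exchange and recount. Try neutravidin if the filaments leave, and add your crosslinker if they stay.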